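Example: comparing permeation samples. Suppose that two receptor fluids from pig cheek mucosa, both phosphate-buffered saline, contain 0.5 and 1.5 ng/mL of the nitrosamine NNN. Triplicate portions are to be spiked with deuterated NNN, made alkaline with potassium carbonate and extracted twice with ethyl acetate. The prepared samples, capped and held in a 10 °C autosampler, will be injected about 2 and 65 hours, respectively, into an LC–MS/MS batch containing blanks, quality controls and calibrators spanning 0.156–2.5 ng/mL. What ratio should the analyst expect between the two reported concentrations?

Apart from concentration, the samples differ mainly in their extra 63 hours of waiting, so the question is whether that changes the ratio of NNN to its deuterated standard. NNN is a fairly stable, involatile compound. It can be degraded by ultraviolet light, but capped vials in an enclosed autosampler at 10 °C offer little opportunity for that. Moreover, the standard is added before extraction, so degradation, adsorption or solvent evaporation would affect both forms almost equally. Its carbon-bound deuterium should not exchange appreciably under these conditions. Lowering the result from 3 to 2.5 would require about 17% loss of NNN relative to the standard, which is implausible.

The later sample also meets an instrument whose sensitivity may have drifted. That error should cancel too, because analyte and standard elute almost together and are measured in the same injection. Quality controls distributed through the batch would reveal any remaining drift. Both samples share the same buffer and lie well within the calibrated range.

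The analyst should expect a ratio of about 3 to 1, later sample to earlier, with reported values near 1.5 and 0.5 ng/mL. Ordinary analytical scatter might give roughly 2.7 to 3.3, and no correction for waiting time is needed.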